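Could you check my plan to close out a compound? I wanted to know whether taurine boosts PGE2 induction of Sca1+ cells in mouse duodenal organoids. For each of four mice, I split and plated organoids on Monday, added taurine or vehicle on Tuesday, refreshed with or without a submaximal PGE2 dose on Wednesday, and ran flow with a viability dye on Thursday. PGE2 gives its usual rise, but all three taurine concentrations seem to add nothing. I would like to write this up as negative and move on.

Your plan is sound, and the ordinary analysis will do.

A negative of this kind can mislead when the compound first reaches organoids three or more days after plating. By then their spontaneous YAP activity is fading, so a compound that sustains it may have nothing to work on, even though PGE2 still induces Sca1. You plated on Monday and added taurine on Tuesday. That is Day 1, and the whole exposure fell within roughly the first 72 hours. There is no late start to correct.

Finish the work as follows.

1. Apply the same singlet, viability and Sca1 gates across the conditions in each run. Check that taurine did not noticeably increase the dead fraction.

2. Export Sca1+ cells as a percentage of live cells. Average any technical wells so that each mouse contributes one value per condition.

3. Confirm that PGE2 exceeds the matching vehicle for each mouse. Your submaximal dose leaves room for a further increase.

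4. At each taurine concentration, calculate (taurine with PGE2 − PGE2 alone) − (taurine alone − vehicle) separately for each mouse.

5. Plot the four values with their mean and 95% confidence interval. With four mice, the interval is the mean plus or minus 3.18 times the standard error.

6. If the values sit around zero and the intervals exclude a gain you would care about, close the project. If an interval is too wide for that, describe that concentration as imprecisely measured and decide whether more mice are worthwhile.

Assuming the calculation agrees with your impression, write that taurine added on Day 1 did not detectably enhance PGE2 induction of Sca1+ cells in mouse duodenal organoids at the concentrations tested. List the doses and exposure times, and go on to your next candidate.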